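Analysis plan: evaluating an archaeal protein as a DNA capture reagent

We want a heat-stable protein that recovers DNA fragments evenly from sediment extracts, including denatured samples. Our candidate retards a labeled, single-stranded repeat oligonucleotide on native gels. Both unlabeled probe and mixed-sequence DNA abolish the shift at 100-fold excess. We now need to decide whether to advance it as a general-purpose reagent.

The customary reading would pass this candidate as nonspecific, but so much competitor can displace a probe despite binding far more weakly. The untested complementary strand could also be strongly favored, which would bias recovery. We will therefore measure binding curves by surface plasmon resonance for each strand, their duplex, and scrambled controls of identical length and composition. Ratios of apparent dissociation constants will guide the decision. Large differences will count against the candidate, while similar values will support even binding among the sequences examined.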